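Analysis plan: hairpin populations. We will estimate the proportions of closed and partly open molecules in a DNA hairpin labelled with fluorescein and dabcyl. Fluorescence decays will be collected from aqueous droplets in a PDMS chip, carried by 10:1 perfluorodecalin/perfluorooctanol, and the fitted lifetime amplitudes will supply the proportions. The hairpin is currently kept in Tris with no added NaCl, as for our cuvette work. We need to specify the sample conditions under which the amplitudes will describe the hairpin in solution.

Populations will be estimated only from droplets containing 150 mM NaCl. In this carrier, low salt distorts the hairpin's decay, so the fitted proportions could reflect the droplet format instead of the molecule's normal behaviour. Cuvette controls cannot reveal this, because cuvette decays are the same at low salt and at 150 mM. At 150 mM NaCl, the distortion disappears and the two formats agree. We will therefore prepare 1 µM hairpin in 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2, and supply that buffer to every aqueous inlet.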